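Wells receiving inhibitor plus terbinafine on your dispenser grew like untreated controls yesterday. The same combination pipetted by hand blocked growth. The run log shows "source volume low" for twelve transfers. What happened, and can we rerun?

Most likely a source well fell below the dispenser's minimum working volume, so those transfers delivered little or nothing. Your hand-pipetted result suggests the combination itself is fine, and a rerun makes sense once the source is fixed.

First, match the twelve flagged transfers to the wells that grew, and look at the source wells.

- If they match and the source is nearly empty, it was underfilled or ran down. Load the total transfer volume plus the dead volume and about 20% extra, splitting heavily used stocks across wells.
- If they match but plenty remains, suspect a bubble or an incorrect plate type, fluid setting or declared volume. Spin the source plate and check those entries.
- If unflagged combination wells also grew, check the plate map, dilution calculations and stocks. Pipetting by hand from the actual source wells will separate bad stock from bad delivery.

Before using cells, test the same transfers with dye in the same solvent. Then repeat the whole plate with fresh culture, including vehicle, each compound alone and a few hand-pipetted combination wells. Dispense compounds first and read the log before adding cells, so any missed transfers can be redone.

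Treat yesterday's affected wells as failed transfers. If warnings persist with well-filled sources, pipette this experiment by hand while the dispenser is checked.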